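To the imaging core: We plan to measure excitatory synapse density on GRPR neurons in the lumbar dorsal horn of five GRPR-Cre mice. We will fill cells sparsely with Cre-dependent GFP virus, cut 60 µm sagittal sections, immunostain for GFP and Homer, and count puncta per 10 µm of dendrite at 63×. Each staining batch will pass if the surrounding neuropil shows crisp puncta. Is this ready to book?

Thanks for the details. Your count depends on one protein being detectable in one cell type, whereas your quality check looks mostly at other cells. A marker's sensitivity can differ between populations in the same section. Wherever it does, the batch passes while structures on the cells of interest go unrecorded.

Your population is a known example. Homer staining is weak or barely detectable at many excitatory synapses on mouse GRPR neurons, although adjacent synapses stain well and Homer1 mRNA is not reduced. Nobody knows why. You would report too low a density, by an unknown amount, from slides that looked excellent.

Before booking, please change the injection so that you can count a genetic label. In each 300 nl, combine about 5 × 10⁹ genome copies of AAV9-hSyn-flex-PSD95-tagRFP with AAV8-CAG-flex-GFP, titrating the GFP vector down from 2.6 × 10⁸, which labels densely, until you can follow single dendrites. Perfuse after roughly 18 days, and keep the red channel for the tag. Because extra PSD95 can alter synapses, include fill-only mice for a comparison of spine density. We will then select dendrites carrying both constructs and count the tagRFP puncta inside their spines and shafts.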